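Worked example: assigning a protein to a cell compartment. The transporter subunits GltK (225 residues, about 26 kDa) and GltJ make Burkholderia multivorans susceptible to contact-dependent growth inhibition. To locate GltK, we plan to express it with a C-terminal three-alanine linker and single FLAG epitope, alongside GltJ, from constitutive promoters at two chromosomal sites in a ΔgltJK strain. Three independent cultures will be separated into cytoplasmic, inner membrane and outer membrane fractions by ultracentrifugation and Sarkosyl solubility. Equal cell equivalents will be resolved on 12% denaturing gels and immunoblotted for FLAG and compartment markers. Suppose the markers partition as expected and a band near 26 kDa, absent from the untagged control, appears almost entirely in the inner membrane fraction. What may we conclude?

Your untagged control identifies the band as GltK-FLAG, but that protein differs from native GltK in its tag and expression level, and the markers cannot correct for either. The tag adds only eleven residues, roughly 1.2 kDa. It could impair transport or partner binding, but to mislead you about location it would have to redirect nearly all the protein. GltK is a multipass ABC transporter permease whose hydrophobic helices engage the insertion machinery before the C-terminal tag is made, so neither tagging nor constitutive expression is likely to do that. Misfolded aggregates would also tend to pellet with the Sarkosyl-insoluble material, where you see little signal.

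The other assumption is that Sarkosyl treats GltK as it does the markers. Some outer membrane proteins do dissolve in it, but this would require almost complete extraction of GltK while your outer membrane marker stayed behind, and a helical permease is an implausible outer membrane resident anyway.

You may conclude that GltK-FLAG localizes predominantly to the inner membrane, and that native GltK very probably does too. The blot does not establish topology, association with GltJ or how GltK confers susceptibility. Restored susceptibility would show that the tagged protein is functional, but the compartment assignment stands without it.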